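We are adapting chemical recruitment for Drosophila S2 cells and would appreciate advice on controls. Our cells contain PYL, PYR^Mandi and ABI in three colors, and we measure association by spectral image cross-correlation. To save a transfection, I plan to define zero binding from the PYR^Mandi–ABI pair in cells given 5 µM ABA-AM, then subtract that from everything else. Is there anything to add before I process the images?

Replace that baseline, because it may contain real binding. Micromolar ABA-AM can weakly activate PYR^Mandi even when PYL is present, whereas mandipropamid does not measurably activate PYL. Your subtraction would hide the leak and understate other interactions.

Subtract an unlinked-fluorophore control instead and normalize to tandem fusions, both imaged that day. Measure both receptors with each ligand, then step ABA-AM down. At roughly 200 nM, expect unwanted binding below 10%. That expectation comes from sparse mammalian evidence, so check both the leak and PYL recruitment in your fly cells.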